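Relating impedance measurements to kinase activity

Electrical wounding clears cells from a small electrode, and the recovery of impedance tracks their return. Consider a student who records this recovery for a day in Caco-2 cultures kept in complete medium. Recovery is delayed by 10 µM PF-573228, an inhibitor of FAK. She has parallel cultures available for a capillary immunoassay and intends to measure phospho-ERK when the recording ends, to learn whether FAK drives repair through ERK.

A quick endpoint measurement could lead her to declare a working inhibitor inactive. Caco-2 cells can respond to PF-573228 with more phospho-ERK, even as they lose FAK phosphorylation and move more slowly. The increase can appear in the first hour and approach twofold after a day. Neither the pathway diagram nor the assumption that serum will hold ERK steady anticipates this overshoot.

A sound design begins with two harvests, one about an hour after dosing and one when recording stops. Each needs a vehicle control of the same age and the same drug exposure as the electrode cultures. Together they help distinguish a sustained rise from suppression followed by rebound.

Every lysate is assayed for phosphorylated and total forms of both kinases, since influence can also run upstream: MEK inhibition can raise FAK phosphorylation. For each kinase and time,

fold change = (phospho/total in treated cells) ÷ (phospho/total in vehicle).

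Tests should be two-sided, with replication chosen from pilot scatter, particularly that of the late ERK signal. The evidence for FAK inhibition is a drop in pY397, whatever ERK does.

Two outcomes call for further work. If the early and late responses have opposite signs, she should harvest between them and compare impedance recovery over each interval. If ERK overshoots, she should titrate the drug and repeat with FAK knockdown or a chemically distinct inhibitor. A rise that survives these checks is more likely to be on-target, although relief of negative feedback would remain a hypothesis.

The direction is not universal. Findings vary between laboratories, and the same drug can slow H1688 lung cancer cells while lowering their phospho-ERK. Even confluent Caco-2 sheets may differ from sparse islands. Delayed recovery therefore cannot reveal which way ERK moved, and each investigator must measure it early and late under the actual assay conditions.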